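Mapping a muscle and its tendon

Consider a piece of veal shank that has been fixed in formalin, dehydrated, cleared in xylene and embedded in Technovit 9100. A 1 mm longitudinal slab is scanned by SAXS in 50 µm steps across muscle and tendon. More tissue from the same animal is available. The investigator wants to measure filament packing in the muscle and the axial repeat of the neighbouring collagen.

First establish which peaks the embedded slab contains, and where, by summing patterns within each tissue. Expect that the collagen orders may be gone and that the muscle (1,0) and (1,1) peaks will be broader and near 1.4 times native q. A routine using native windows could fit background in both regions. Collagen's toughness is no guide, and neither is ethanol alone, which tends to preserve collagen orders and remove muscle peaks. Why embedding removes the collagen signal is unknown. Continue as follows.

1. Scan unprocessed tissue, which can itself lack muscle peaks, and a piece taken out just before embedding. Together they show when a signal was lost.
2. Divide the reference muscle positions by 0.7. Typical starting values are about 0.25 and 0.43 nm⁻¹. Adjust them against the equatorial sums.
3. Fit two Gaussians and a background at each pixel, with generous limits on position and width. Convert the centres using d = 2π/q.
4. Confirm that their ratio is near √3 and that the scattering is perpendicular to the fibres. State that processing has altered the spacings.
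5. Inspect the meridional sums at q = 2πn/D, taking D as 64–67 nm. Without visible orders, neither fit nor segment by collagen peaks, and do not infer that collagen is missing or diseased.
6. If orders remain, fit the fifth and sixth, as the third can overlap muscle scattering. A raised sixth-to-fifth intensity ratio suggests dehydration.
7. For a dependable collagen period, prepare spare tissue in formalin alone. Paraffin after brief fixation is an alternative, though it weakens the peaks and shortens the period by about 2%.

These expectations have a narrow experimental basis and may not transfer to other methacrylates or tissues. Test them with a pilot scan at the intended thickness and exposure, since thin sections may give little signal.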